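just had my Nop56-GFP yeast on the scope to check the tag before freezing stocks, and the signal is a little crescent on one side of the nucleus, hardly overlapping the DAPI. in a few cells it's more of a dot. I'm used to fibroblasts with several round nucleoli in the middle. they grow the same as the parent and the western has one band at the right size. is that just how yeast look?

Yes, that's just how budding yeast look. They have a single nucleolus, built around the one rDNA array on chromosome XII, and it forms a crescent against the nuclear envelope. It holds relatively little DNA and stains poorly with DAPI, so Nop56 should sit beside the bright DAPI signal like a cap. The occasional dot is usually a crescent seen end-on or caught at the edge of the focal plane, and nucleoli also shrink and round up as cells run short of nutrients.

With normal growth and one band at the right size, go ahead and freeze your stocks. For pictures later, use mid-log cells in synthetic medium to reduce autofluorescence, and take a short z-stack soon after mounting, before they starve under the coverslip.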